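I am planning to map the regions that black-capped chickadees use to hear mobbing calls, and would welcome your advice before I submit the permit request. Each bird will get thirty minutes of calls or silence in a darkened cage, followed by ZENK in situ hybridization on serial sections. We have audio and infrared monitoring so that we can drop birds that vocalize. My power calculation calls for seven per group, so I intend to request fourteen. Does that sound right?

Fourteen is probably too few, because you need seven per group that stay still. Playback can provoke hopping even in darkness, and movement induces ZENK in tissue bordering the song nuclei. Dropping vocal birds alone would leave that tissue looking auditory.

1. Film a pilot and find the proportion p that remain awake, quiet and nearly motionless under each treatment. Request about 7/p for each. A half means fourteen for playback alone, and a third means twenty-one. Losing half or more is a rough expectation from limited zebra finch evidence, so your pilot must decide.

2. Have someone blind to treatment count hops, steps and wing movements on muted video, covering the session and the hour leading up to it. Score controls too, since their own rustling activates auditory areas and can shrink real differences.

3. Admit birds to the main comparison by those scores. This matters more than anything you do afterward. There is no established limit, so choose one from resting controls before looking at tissue and hold both groups to it. Report exclusions, as calm chickadees may be less responsive ones.

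4. Section the movers as their own group, ideally alongside birds that move without playback.

5. Quantify song nuclei, their auditory margins and adjacent movement areas individually. They may be only tens of micrometers apart.

6. Graph expression against movement for each region. To allow for saturation, try log(expression) = a + b × log(1 + movements) + c × playback, trusting c only if the groups' movement ranges overlap.

7. Inspect the anterior striatum and cerebellum, particularly lobule VI. Induction in a supposedly still bird warrants rewatching its video.

Regions where still listeners exceed still controls are hearing-responsive. Label restricted to movers is movement-associated, whether from motor commands or bodily feedback. Avoid simply blanking out known movement areas, because parts of the posterior lateral nidopallium and neighboring ventral mesopallium can respond to both.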